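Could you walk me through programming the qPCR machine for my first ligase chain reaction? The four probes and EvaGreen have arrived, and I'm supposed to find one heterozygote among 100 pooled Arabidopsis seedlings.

Set it up as a SYBR-style run on the SYBR/FAM channel, with the lid at 105°C and the passive reference off unless you add ROX. Enter 95°C for 2 minutes, then 40 cycles of 94°C for 15 seconds, 60°C for 30 seconds to ligate, and about 75°C for 10 seconds with the fluorescence read. Finish with a melt from 55 to 95°C in 0.5°C steps. There is no extension step, and a long hot-start activation only wears out the ligase.

Adjust the two lower temperatures to suit your probes. Ligate a few degrees below their melting temperature, using a 58 to 66°C gradient if available. Unligated probes pair with each other and bind EvaGreen, so use your first melt curve to place the read between their peak and the higher product peak, as warm as leaves the product paired. Keep the read as short as your machine reliably allows, since false ligation probably continues even there and extra seconds can bring wild type up earlier.

For 20 µL, start with 1× ligase buffer, 50 nM each probe, 1× EvaGreen and about 20 units of Taq DNA ligase, assembled on ice. Use its own NAD-containing buffer rather than qPCR master mix. Check that the two probes whose 5' ends meet the junction were ordered phosphorylated, and treat them with T4 polynucleotide kinase if not. For template, I'd amplify the region by PCR, purify it and use 1 µL of a 1,000-fold dilution, matching concentrations between samples.

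One heterozygote in 100 seedlings is one allele in 200, or 0.5%. Make your first run controls only, with triplicates of water, wild type, a known heterozygote, and heterozygote DNA mixed 1:99 with wild type before the PCR. Wild type and even water will probably rise eventually, so success means the mixture consistently crosses earlier, ideally by two cycles or more.

If water rises as early as wild type, reduce the probes or ligase and rule out carryover. If only wild type is early, raise the ligation temperature or shorten that step towards 6 seconds. If the mixture still won't separate, use pools of 10 to 20, or reorder one probe on each strand shorter so it binds less during the read. Take equal-sized tissue pieces and keep the seedlings alive and labelled so you can recover your plant.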